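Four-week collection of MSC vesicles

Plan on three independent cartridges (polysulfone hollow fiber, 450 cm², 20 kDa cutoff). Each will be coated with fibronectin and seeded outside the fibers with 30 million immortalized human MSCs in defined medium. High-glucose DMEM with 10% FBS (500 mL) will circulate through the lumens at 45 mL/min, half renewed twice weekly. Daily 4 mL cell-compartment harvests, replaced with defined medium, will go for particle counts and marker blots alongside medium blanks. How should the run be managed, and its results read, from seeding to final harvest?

The cells depend on transfer across the fibers, so the first consideration is whether their compartment could run short of nutrients while the reservoir remains full. Glucose, at 180 Da, is about a hundredth of the cutoff, and amino acids, lactate and oxygen also cross readily. At a rough consumption of 5–10 pmol per cell daily, 30 million cells need 0.15–0.3 mmol of glucose a day, against about 12.5 mmol in the reservoir. Assuming a permeability of roughly 0.0001 cm/s, 450 cm² of membrane can deliver this with a concentration difference below 0.1 mM. Even severalfold growth would leave that gap trivial beside the 25 mM supplied, so reservoir readings will represent the cells' supply well.

The membrane does retain vesicles and large proteins. MSC vesicles will accumulate in the small harvest volume, while serum vesicles and most serum protein stay in the circulation.

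After seeding, allow the cells to attach and maintain circulation at 45 mL/min. Measure reservoir glucose, lactate and pH at each renewal. Steady or rising glucose consumption indicates a maintained or growing population, while a sustained fall suggests declining cell activity. Bring a renewal forward if glucose falls to about half its starting level.

For each daily harvest, remove cells and debris, subtract the medium-blank count, and multiply by the recovered volume. Particles above blank, together with CD9, CD63 or CD81 signals absent from the blanks, support recovery of MSC vesicles. Plot yield over time for each cartridge, treating the three cartridges as the replicates and their harvests as repeated measurements.

Run the cartridges as planned, with twice-weekly half renewals and daily 4 mL harvests through day 28. Expect adequately fed cells and, after an initial settling period, sustained collection of concentrated, marker-positive vesicles.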